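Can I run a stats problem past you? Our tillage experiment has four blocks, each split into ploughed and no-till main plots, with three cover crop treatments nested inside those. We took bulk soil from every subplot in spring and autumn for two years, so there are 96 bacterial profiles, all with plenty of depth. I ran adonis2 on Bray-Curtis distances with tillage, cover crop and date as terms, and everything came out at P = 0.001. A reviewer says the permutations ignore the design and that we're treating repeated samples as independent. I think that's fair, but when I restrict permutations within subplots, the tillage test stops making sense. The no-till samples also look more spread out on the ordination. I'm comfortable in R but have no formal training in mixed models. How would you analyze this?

I'd test each factor at the level where it was randomized, since shuffling within subplots never changes tillage.

1. For tillage, average relative abundances to eight main-plot profiles, fit block + tillage, and permute within blocks. With only eight distinct splits, P cannot fall below 0.125, so emphasize effect size and consistency across blocks.
2. For cover crop and its tillage interaction, average to 24 subplot profiles, fit main plot first, and permute within main plots.
3. For date and its interactions, use all 96, fit subplot first, and permute within subplots.

Use by = "terms" throughout. The extra no-till spread can contribute to PERMANOVA differences, so extract betadisper distances and fit distance ~ block + tillage * cover * date + (1|mainplot) + (1|subplot) in lmerTest, with unique plot IDs. Greater variability would itself be worth reporting.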